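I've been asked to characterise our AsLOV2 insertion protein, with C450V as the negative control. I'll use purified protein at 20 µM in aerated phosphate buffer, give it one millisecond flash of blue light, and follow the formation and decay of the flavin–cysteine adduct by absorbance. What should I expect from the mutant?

I'm treating a single substitution as a zero. That goes wrong when some activity survives and the readout magnifies it. In cells lit overnight, C450V can still switch a reporter about twentyfold, possibly through flavin photoreduction, so Q513L is the better first dark-state control there. Labs' results are mixed, and anyone doing that experiment should check their mutant in light and darkness.

But is there any remainder in what I'm measuring? My signal is the adduct itself. That bond needs the cysteine's sulfur, and valine has none, so the reaction is absent altogether.

C450V is therefore the right control. I'll record dark spectra and flash both proteins identically. The parent should lose absorbance near 447 nm, gain it near 390 nm and recover, while the mutant should show no adduct.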